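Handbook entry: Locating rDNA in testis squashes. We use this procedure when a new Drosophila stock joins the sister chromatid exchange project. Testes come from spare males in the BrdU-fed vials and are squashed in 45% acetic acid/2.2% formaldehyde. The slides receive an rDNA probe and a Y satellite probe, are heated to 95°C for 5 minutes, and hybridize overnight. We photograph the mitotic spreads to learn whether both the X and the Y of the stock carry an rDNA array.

Keep the 45% fixative for this job. Its acidity matters in chromosome orientation FISH (CO-FISH), where chromosomes are never denatured and probes should bind only where a BrdU-containing strand has been digested. There, acid damage can produce signal without BrdU, so 13% acetic acid/4% formaldehyde is used. These slides are heated to 95°C, which deliberately exposes both strands. The BrdU plays no part in the readout.

1. Dissect the testes and leave them in 0.5% sodium citrate for 5–10 minutes, because swelling helps the chromosomes separate.
2. Mix 450 µL glacial acetic acid, 137.5 µL 16% formaldehyde and 412.5 µL water in the fume hood. Fix for 4–5 minutes. The acid softens the tissue for spreading, while the formaldehyde preserves chromosome shape.
3. Squash under a coverslip, pressing straight down so that the chromosomes do not smear.
4. Freeze in liquid nitrogen and flick off the coverslip. Freezing keeps the tissue on the slide.
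5. Dehydrate in ethanol and air-dry, so that leftover liquid does not dilute the probes.
6. Add both probes in hybridization buffer, cover, and heat at 95°C for 5 minutes to open the target DNA.
7. Hybridize overnight at the temperature established for these probes. Use a dark, humid chamber to prevent bleaching and drying.
8. Wash in SSC at the usual stringency to remove loosely bound probe, then mount with DAPI to show the chromosomes.
9. Identify the Y by its satellite signal and the X by its shape. Record rDNA signal on each in several complete spreads, since a broken spread may have lost a chromosome.

Expect both sister chromatids to light up at each array. That is the normal result after heat denaturation, and you can score it as it stands.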